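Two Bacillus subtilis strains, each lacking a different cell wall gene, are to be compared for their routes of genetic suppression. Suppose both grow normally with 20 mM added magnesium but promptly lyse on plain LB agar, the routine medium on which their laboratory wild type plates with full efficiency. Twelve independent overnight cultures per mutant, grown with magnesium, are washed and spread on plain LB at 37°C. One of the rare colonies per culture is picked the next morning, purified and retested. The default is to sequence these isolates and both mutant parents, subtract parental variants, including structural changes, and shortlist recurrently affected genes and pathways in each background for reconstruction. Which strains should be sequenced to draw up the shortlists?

The sequenced set must distinguish mutations selected by each cell wall defect from those present for other reasons, so an additional strain is useful only if it removes a source of false recurrence.

The first source is inheritance. Either mutant may have acquired changes during construction or maintenance, and these would appear in all twelve descendants. Sequencing each parent removes them, along with differences between the laboratory lineage and the reference genome. The wild type would show which of those changes predated the deletions, but that would not alter the subtraction.

The second is adaptation to the medium. If plain LB itself selected for mutations, wild-type colonies taken through the same procedure would be needed to identify them. However, the wild type plates with full efficiency, so its colonies would be essentially unselected. The mutants lyse promptly and are picked the next morning, leaving little opportunity for prolonged adaptation on the plate. Overnight growth with magnesium and purification add only tens of generations. At roughly one mutation per genome per several hundred to a thousand generations, passengers should be uncommon and should seldom strike the same gene twice.

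The third is shared descent, in which one early suppressor produces many colonies. Taking one colony from each independent culture prevents those siblings from being counted separately. A rare variant already in the parental stock would appear as an identical allele in several isolates, which the planned sequences would reveal.

The fourth is survival without genetic suppression, for example through magnesium carryover. Washing limits this, and purification and retesting require the phenotype to be heritable. True suppressors caused by deletions, insertions or amplifications are covered by the structural analysis.

Finally, twelve isolates will favor common routes, so a gene missing from one list might still suppress that mutant. This limits the interpretation, but it is a question for reconstruction, and no additional control genome would resolve it.

None of these possibilities calls for another strain. The shortlists should be drawn up as planned from 26 genomes: the 24 purified, retested suppressors and their two mutant parents.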